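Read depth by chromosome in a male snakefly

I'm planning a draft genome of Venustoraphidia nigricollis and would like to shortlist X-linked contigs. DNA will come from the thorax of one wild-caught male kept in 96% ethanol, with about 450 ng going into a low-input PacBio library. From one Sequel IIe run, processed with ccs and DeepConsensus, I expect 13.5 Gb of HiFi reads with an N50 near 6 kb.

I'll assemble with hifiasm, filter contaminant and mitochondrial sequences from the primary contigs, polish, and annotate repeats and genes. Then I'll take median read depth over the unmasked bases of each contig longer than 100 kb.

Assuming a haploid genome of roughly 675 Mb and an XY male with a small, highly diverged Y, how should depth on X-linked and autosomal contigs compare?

Dividing 13.5 Gb by 675 Mb gives about 20-fold coverage. A male carries two copies of each autosome and one X, so each chromosome copy contributes roughly 10-fold. A small, highly diverged Y should add few reads to unique X sequence.

The main risk is that the assembly misrepresents copy number. In a heterozygous wild insect, hifiasm may retain both versions of an autosomal region, splitting the reads so that each resembles X sequence. Erasing the overall contrast would require this across much of the genome. Because hifiasm purges duplicates from its primary assembly, a minority of false candidates is much likelier. Collapsed repeats raise depth instead, but they would have to occupy about half of a contig's unmasked bases to dominate its median, which is unlikely after masking.

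Sampling noise is also modest. A 100 kb contig spans roughly seventeen 6 kb read lengths, so its depth should fluctuate by only about one or two reads, against an expected separation of ten. Lower coverage may fragment the X and leave more of it below the length cutoff, but that shortens the list without changing the ratio.

X-linked contigs should therefore show about half the autosomal depth, roughly 10-fold against 20-fold. A sensible shortlist comprises contigs at about 0.35 to 0.65 of the observed autosomal peak, excluding those that align extensively to another half-depth contig or share duplicated single-copy genes with one. A few Y contigs may remain, since they also have half depth.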